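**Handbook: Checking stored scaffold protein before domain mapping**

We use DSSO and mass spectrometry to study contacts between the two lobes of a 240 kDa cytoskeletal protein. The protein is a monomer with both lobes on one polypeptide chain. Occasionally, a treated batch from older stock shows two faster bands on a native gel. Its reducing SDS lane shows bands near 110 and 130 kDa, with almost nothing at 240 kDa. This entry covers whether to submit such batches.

1. Consider what holds the protein together. DSSO-treated noncovalent complexes can separate on native gels while surviving in solution, so they merit size-exclusion chromatography before rejection. Our protein is one chain, so these smaller pieces indicate backbone cleavage.
2. Reject the batch without a column run, because almost no full-length protein remains to recover.
3. Examine untreated stock on a reducing SDS gel, because cleavage may have occurred during storage.
4. Repeat the reaction with verified full-length protein, since fragments may not preserve the contacts between lobes.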